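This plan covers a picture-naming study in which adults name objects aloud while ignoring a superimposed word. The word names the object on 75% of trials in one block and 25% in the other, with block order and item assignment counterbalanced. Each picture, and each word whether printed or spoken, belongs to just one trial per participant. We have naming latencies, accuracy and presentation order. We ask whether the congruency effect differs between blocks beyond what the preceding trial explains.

We will fit a multilevel model of naming latency with `congruency * block_type` and `congruency * previous_congruency`, including random effects for participants and items. We will exclude block openings, errors and trials following errors, and report the congruency-by-block estimate with its confidence interval.

This adjustment would fall short if a few distractors recurred. A repeated word can retrieve the response from its last appearance, even several trials earlier, and such retrieval especially favours congruent trials in mostly congruent blocks. We would then need a covariate for whether the retrieved and required responses match. Evidence for that account varies across laboratories, so anyone reusing words should test it in their own data.

Here every word is used once, leaving no earlier appearance to retrieve. After confirming that the logs contain no duplicates, we will proceed with the standard model.

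If block position moderates the interaction, we will analyse first blocks separately. A reliable interaction will be reported as an effect of block composition beyond previous-trial congruency.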